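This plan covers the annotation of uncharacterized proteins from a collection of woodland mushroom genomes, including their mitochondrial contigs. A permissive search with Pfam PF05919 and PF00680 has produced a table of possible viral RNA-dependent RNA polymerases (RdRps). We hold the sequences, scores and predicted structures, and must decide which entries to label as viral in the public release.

Reverse transcriptases (RTs) are distant RdRp homologues that abound in genomes, and their relatives have been included in the alignments defining both profiles. Even an excellent score therefore leaves viral origin open. Permissive searches can overcount roughly tenfold, although evidence for that size is thin, so we will record our own losses, including among top-scoring hits.

1. Each source alignment will be divided phylogenetically into RdRp and RT groups, recognized by members with known functions, and each group will supply a new profile. Clean alignments will stay whole, with their hits still checked against RTs.
2. The deciding quantity will be D = RdRp bit score − RT bit score. Only entries with clearly positive D will proceed. Known proteins excluded from training will set the unresolved zone around zero.
3. A strong BLAST match to RT or an RT-like PalmScan core will disqualify an entry.
4. A viral label will require two additional supports, for example a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp.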